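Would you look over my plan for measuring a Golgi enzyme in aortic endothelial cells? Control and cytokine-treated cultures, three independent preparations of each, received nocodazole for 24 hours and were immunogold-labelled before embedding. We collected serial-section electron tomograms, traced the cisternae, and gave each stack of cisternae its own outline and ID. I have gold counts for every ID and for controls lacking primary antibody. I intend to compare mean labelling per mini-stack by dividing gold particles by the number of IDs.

After nocodazole, a single fluorescent Golgi punctum can contain two mini-stacks. In endothelial cells about half may do so, which raises per-punctum averages to roughly 1.5 times the per-stack amount and calls for estimating stack numbers from length. Your tomograms, however, resolve the cisternae, and each stack has its own ID. Two neighbours already count as two, so your planned average is right and needs no length correction.

1. Include stacks that lie completely within the reconstructed volume. Choose them by morphology, and retain those with no gold, since dropping them would raise the mean.
2. Apply one distance rule for assigning particles to membranes in both conditions, preferably without knowing which sample you are scoring. Assign each particle to only one ID.
3. Estimate background particles per unit stack volume from the controls lacking primary antibody. Multiply by each stack's volume and subtract that from its count.
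4. For each cell, divide the summed corrected gold counts by the number of IDs that contributed them.
5. Average the cells within each preparation, and compare control with cytokine treatment using preparations as the independent replicates. Show the individual values and the uncertainty in the difference.
6. Report the outcome as gold particles per mini-stack. Antibodies label only some of the enzyme, so absolute copy numbers would need a separate measurement of labelling efficiency. Keep fixation, labelling and sampling depth matched between conditions.

Laboratories disagree about how common pairing is, and you can check it in your material by noting how often two outlined stacks sit together. While doing that, confirm in a few tomograms that such neighbours did receive separate IDs. Whatever frequency you find, the number of IDs remains the correct denominator.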